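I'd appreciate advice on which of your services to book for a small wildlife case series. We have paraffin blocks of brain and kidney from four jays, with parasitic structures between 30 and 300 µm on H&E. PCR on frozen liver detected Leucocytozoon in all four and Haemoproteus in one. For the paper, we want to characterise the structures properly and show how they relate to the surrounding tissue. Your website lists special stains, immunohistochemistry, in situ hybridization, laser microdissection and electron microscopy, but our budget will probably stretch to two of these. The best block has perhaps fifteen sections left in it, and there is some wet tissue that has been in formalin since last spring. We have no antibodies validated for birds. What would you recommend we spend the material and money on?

I would book chromogenic in situ hybridization and immunohistochemistry for alpha-smooth muscle actin. Hybridization identifies the parasite in each structure, which liver PCR cannot do. Request separate Leucocytozoon and Haemoproteus 18S rRNA probes for all four jays, since PCR can miss mixed infections and both genera form large stages. Confirm probe availability and positive controls before cutting.

Actin helps with staging, because Leucocytozoon meronts packed inside a vessel can mimic one megalomeront, and trichrome colours both capsules and vessel walls. Start with clone 1A4 at 1:500 for 30 minutes, after pH 6 citrate retrieval at 97 °C for 20 minutes, using the jays' normal vessels as controls. These criteria are provisional and capsules can contain actin, so also look for a cellular lining, luminal erythrocytes and branches.

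Have the best block cut in one session, as numbered 2 µm sections on charged slides:

- Use two for H&E, at the beginning and end.
- Allow six for hybridization, covering both probes, controls and repeats.
- Use three for actin, including a control and repeat.
- Keep the rest in reserve.

Keep probe and actin sections adjacent and early in the series, because small structures soon cut out. Optimise on poorer blocks first.

If the large structures all show a central body (an enlarged host nucleus), swap actin for PAS, trichrome and Giemsa, to show walls, fibrosis and merozoites. Choose laser microdissection with short-amplicon sequencing instead if lineage identity is essential, or if hybridization fails. It needs membrane slides, so decide before cutting, and fixed DNA may not amplify.

Electron microscopy would add detail but is unlikely to settle identity. Embed some wet tissue now for extra morphology, though prolonged formalin makes it unreliable for molecular work.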